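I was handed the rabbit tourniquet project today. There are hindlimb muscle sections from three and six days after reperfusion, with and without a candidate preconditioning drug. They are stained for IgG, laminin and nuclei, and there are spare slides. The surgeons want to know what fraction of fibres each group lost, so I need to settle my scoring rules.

Most people would threshold IgG and call everything bright dead. But that measures permeability, and the drug might change how many fibres leak and recover. Limited evidence suggests such recovery in mice with reduced autophagy; I can't assume it in rabbits.

I'll mark bright fibres as leaky, and exclude them from necrosis, if they keep normal size, shape and peripheral nuclei without surrounding infiltrate. At day 6, I'll check whether that territory holds full-sized, peripherally nucleated survivors or small, centrally nucleated replacements. If bright fibres occur only within the infiltrated lesion, ordinary counting will do.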